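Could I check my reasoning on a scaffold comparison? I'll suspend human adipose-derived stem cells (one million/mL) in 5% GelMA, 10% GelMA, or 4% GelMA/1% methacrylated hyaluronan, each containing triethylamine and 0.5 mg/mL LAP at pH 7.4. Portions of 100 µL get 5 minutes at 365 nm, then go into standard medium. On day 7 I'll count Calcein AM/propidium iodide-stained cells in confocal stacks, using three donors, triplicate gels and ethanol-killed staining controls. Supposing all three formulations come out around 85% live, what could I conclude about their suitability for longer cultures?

Let me think about what goes into that 85%. By day 7 the cells have been through mixing, illumination and a week inside the network. Your killed controls show that the stain can detect dead cells in the gel, and three donors guard against one unusually hardy isolate.

Could LAP itself be killing some cells and making the materials look worse than they are? At 0.5 mg/mL you have 0.05%, or about 1.7 mM, which is at the low end of the range routinely used for encapsulation. It is also small and water-soluble, so it should diffuse out of a 100 µL gel within hours and be diluted away by the medium. All three formulations get the same dose, and any lingering toxicity would lower the live fraction, so it couldn't create a falsely good result. With only 15% dead from all causes, there is little for it to explain.

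As for the comparison, 85% is a healthy figure for photoencapsulated cells. Similar values mean that neither doubling the GelMA nor including hyaluronan carries an obvious viability penalty at this stage, though the gels may still differ in spreading, proliferation and degradation over later weeks.

So you could conclude that all three formulations, cured this way, support good viability through one week and are reasonable candidates for longer cultures. Take all three forward, or choose among them on mechanics and the cell behaviour you need.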